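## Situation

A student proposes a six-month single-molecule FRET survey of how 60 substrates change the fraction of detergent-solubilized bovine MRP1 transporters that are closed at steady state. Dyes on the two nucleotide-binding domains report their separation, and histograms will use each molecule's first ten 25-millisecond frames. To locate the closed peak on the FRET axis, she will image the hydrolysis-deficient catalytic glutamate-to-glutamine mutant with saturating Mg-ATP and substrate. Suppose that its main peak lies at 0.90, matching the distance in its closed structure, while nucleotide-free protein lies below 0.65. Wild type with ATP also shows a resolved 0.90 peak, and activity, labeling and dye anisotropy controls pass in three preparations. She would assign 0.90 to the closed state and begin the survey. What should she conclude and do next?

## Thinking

The survey needs 0.90 to mean that the nucleotide-binding domains are together. The mutant could be a misleading standard if blocking hydrolysis created an unnatural conformation, but its peak matches the closed structure, and active wild type populates the same position. A dye artifact is also unlikely, given the labeling and anisotropy controls in three preparations.

FRET flattens at short distances, so a partly closed state might hide within the peak. With an assumed Förster radius of 5.5 nm, 0.90 corresponds to about 3.8 nm and 0.65 to about 5.0 nm. Opening by just half a nanometre would lower the signal to roughly 0.81, so useful sensitivity remains. Substrate is known to draw the domains of MRP1 nearer without dimerizing them, but that should give an intermediate value, and the wild-type peak is resolved.

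Timing could matter because ten frames cover only 250 milliseconds, whereas a cycle probably takes seconds or longer. That would prevent measurement of dwell times. Occupancy, however, needs only snapshots of many molecules at steady state, and 1,000 molecules give a standard error of at most 1.6 percentage points. The short, equal window also limits bleaching bias. ATP should not run out, since even nanomolar transporter turning over once a second would consume only a few micromolar per hour from a millimolar supply.

The remaining difference is chemical. The mutant waits with ATP bound, while wild type could spend much of its closed time after hydrolysis, waiting to reopen. This would undermine a claim that the peak represents a prehydrolysis state, or that a particular step limits turnover. The survey makes neither claim. A closed transporter counts as closed whichever nucleotide it holds, and the mutant supplies only the position of the peak, while its area comes from wild type.

None of these objections undermines the intended measurement, and confidence in the assignment is high. She should assign 0.90 to the closed state and begin the survey as proposed.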